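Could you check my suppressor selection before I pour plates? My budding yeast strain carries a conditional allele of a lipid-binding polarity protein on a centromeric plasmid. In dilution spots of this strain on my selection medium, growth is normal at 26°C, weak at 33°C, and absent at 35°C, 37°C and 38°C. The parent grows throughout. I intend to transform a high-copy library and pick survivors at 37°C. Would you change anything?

Go ahead at 37°C. That temperature causes trouble when heat-induced compensation revives a mutant, as is suspected for boi1 alleles that fail at 35°C but grow two degrees higher. Your strain shows no such recovery: it fails at 37°C and on both sides of it, using the very construct and medium you will select with. Plate the library there with the usual empty-vector control and a wild-type gene control. Then recover plasmids from the survivors, retransform fresh mutant cells, and sequence the inserts that rescue a second time.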